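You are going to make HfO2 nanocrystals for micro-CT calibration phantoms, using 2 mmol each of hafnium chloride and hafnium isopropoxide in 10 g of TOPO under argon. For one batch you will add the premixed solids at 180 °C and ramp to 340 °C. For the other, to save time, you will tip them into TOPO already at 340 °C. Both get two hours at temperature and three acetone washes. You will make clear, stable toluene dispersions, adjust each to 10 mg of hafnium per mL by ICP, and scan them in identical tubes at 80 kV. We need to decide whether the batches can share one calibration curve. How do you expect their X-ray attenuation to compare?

The two batches differ in how the precursors meet the heat. Adding solids at 340 °C could change nucleation, giving a different size, aspect ratio or crystallinity, and could lower the yield through loss of volatile material. Those differences matter for calibration only if they survive normalisation and affect X-ray absorption.

At 80 kV, the added attenuation comes mainly from photoelectric absorption by hafnium, including some above its K edge near 65 keV. This depends on the number of hafnium atoms in the beam and is essentially indifferent to crystal phase, shape or defects. Nanocrystals are far smaller than a voxel and individually absorb almost nothing, so size should introduce no self-shielding. Adjusting both dispersions to 10 mg of hafnium per mL removes any difference in yield.

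Smaller particles could carry more phosphorus-containing ligand, and residual chloride could vary. After three washes, however, differences of a milligram or so per mL in these light elements should contribute little beside hafnium. Settling could create concentration gradients, but the dispersions are clear and stable. Beam hardening should be the same in identical tubes with the same solvent, loading and scan settings.

The remaining route to an apparent difference is the concentration measurement. Hafnia resists dissolution, and incomplete digestion could make ICP underestimate one batch more than the other. That would be an assay error, and a normal complete digestion for hafnia, using hydrofluoric acid, should prevent it. Nothing given suggests that the assay is failing.

I expect the two batches to attenuate equally within ICP and scanner uncertainty, probably a few percent, and I would use one calibration curve expressed in hafnium concentration. The paired scan already planned is a sufficient check, with no need to match particle sizes or repeat the synthesis. I am very confident in this forecast, even if the batch made by hot addition turns out to contain noticeably different particles.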